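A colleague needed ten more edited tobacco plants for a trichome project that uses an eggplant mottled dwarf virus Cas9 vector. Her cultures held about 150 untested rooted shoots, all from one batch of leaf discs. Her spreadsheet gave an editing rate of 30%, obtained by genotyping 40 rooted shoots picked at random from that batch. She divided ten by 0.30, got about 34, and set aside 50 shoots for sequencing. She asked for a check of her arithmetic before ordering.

Her calculation is sound, and she should place the order.

An estimate like this goes wrong when the rate comes from indel reads in the infected leaves used to start the cultures. Regeneration apparently favors uninfected cells, so the proportion of edited plants tends to be only about half the leaf figure. Had her 30% been a leaf measurement, she would have needed roughly twice as many shoots.

Her rate, however, was counted in rooted shoots drawn at random from the very batch she will screen. Whatever was lost during regeneration is already reflected in it. Halving it would count that loss twice and waste sequencing. Nor does the route by which the virus entered the source plants alter the calculation at this stage.

Fifty shoots should give about fifteen edited plants, a reasonable margin, and she has spares if the yield falls short. She can proceed normally by genotyping each target copy, testing separately for virus by RT-PCR, and confirming that the edits pass to selfed progeny.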